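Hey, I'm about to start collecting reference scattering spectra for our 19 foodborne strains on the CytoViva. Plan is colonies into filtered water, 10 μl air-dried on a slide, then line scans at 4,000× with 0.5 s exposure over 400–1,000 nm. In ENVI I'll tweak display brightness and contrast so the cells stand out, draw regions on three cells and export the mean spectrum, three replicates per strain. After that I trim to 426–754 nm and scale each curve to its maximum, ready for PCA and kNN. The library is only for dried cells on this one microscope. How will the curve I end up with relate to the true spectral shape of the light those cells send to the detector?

Let's imagine that the replicates agree beautifully, yet the library turns out to hold distorted curves. We would be looking for a step that treats every replicate alike, since their agreement could never expose it.

Our first suspect is the brightness and contrast adjustment. If it rewrote the pixels, a nonlinear or band-by-band stretch would change the shape, and scaling couldn't undo that. But ENVI's display stretch only maps stored values to screen colours, while region statistics come from the underlying cube. We would have to save a stretched image and extract spectra from that to get into trouble, and that isn't the plan. At most, the display influences which edge pixels we outline, a small effect if we draw consistently.

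Going back another step, we reach the camera. Saturation would flatten the peak, and a substantial dark offset would lift the tails of dim spectra. Nothing here suggests either, and a look at the raw counts with the usual dark subtraction settles it. The grating and sensor also respond unequally across wavelengths. That weighting can be considerable, but it is the same for every strain on this microscope, so it would matter mainly if we wanted absolute spectra or moved to another instrument.

The remaining steps are simple. Averaging gives a mean in which brighter pixels count for more, trimming removes the ends, and dividing by the maximum multiplies every band by the same number.

So we should end up with a faithful copy of the recorded spectral shape of those cells from 426 to 754 nm, with its peak set to one and absolute brightness discarded. It represents the light they send, including the lamp's imprint, weighted by the instrument's fixed response. The display tweaks leave it unchanged, and it suits PCA and kNN for dried cells on this microscope.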